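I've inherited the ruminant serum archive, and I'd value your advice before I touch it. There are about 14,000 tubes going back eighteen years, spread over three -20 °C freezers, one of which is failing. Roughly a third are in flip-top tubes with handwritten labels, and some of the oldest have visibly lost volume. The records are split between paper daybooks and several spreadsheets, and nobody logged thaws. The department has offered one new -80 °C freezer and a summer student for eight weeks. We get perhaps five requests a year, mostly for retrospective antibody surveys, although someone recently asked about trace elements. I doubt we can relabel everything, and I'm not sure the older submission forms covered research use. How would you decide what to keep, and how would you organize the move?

Move the failing freezer's contents now, preserving box order, and sort afterward. I'd keep whatever is traceable to species, date and place.

- Discard unidentifiable, leaking or visibly evaporated tubes unless irreplaceable, and thin overrepresented years.
- Give the best sets the alarmed -80 °C freezer. Antibodies generally keep well at -20 °C.
- Allow the student two weeks to merge records, five to inventory on dry ice and one for checks. Photograph and barcode boxes, relabeling tubes only when requested.
- Mark past thaws as unknown and start logging.
- Ask your governance office about the old forms before releasing or discarding on consent grounds.

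Offer the archive for serology, but be wary of trace elements, since evaporation, hemolysis and zinc from stoppers distort results.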